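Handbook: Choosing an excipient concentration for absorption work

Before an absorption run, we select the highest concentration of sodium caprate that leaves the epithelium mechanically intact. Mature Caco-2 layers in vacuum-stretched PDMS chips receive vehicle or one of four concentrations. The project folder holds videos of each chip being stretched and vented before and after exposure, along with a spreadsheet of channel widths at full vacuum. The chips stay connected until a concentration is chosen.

A choice based on the width spreadsheet could pass a damaging dose, because PDMS sets the static stretch almost alone. Soft tissue can still slow the recoil, from roughly 0.7 s to 1 s, so base the choice on timing.

1. Confirm that steady strain is proportional to pressure, since the model assumes linearity.
2. Use abrupt releases from about 10% stretch, filmed for five seconds or longer at ten or more frames per second, to capture the whole decay.
3. Fit strain after any instant jump to ε(t) = ε_rest + A·exp(−t/τ_c), checking residuals. The retardation time τ_c is your readout.
4. Trypsinize for about an hour, confirm removal and refilm with unchanged pneumatics, because PDMS and venting add their own delay.
5. Choose the highest dose that keeps τ_c as far above this baseline as vehicle does, within release and chip scatter. Damage shrinks that gap.

Results vary between labs, so first verify that vehicle chips hold a steady gap, and check your choice by staining junctions in parallel chips.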